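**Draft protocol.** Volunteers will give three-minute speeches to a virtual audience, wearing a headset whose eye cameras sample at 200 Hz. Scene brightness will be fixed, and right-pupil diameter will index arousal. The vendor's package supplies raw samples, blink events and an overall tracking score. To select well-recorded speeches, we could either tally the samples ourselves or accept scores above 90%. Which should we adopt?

**Comments.** The second route inherits somebody else's definition of missing data. Such definitions sometimes waive interruptions that are expected in healthy operation. Unless the waiver expires after a sensible time, it can cover a prolonged outage as well.

Talking may shift the headset and hide one pupil. If that is recorded as a waived blink, the score will flatter the speech, and an arousal estimate could omit its most animated passages.

SMI's remote trackers give grounds for suspicion: blinks cost nothing in their tracking ratio and apparently can run to any length, so long dropouts survive strict cutoffs. Your package may differ, but the first route works either way and will show whether it does.

1. Export timestamps, diameters and labels for both eyes, without smoothing.
2. Count right-eye samples with a positive diameter and no blink label. Divide by 36,000 to obtain each speech's coverage.
3. Plot coverage against the vendor's score, and inspect disagreements for long or one-eyed gaps.
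4. Provisionally exclude speeches with a blink over 5,000 ms, and choose a minimum coverage from pilot data.
5. Remove 100 ms on each side of blinks, recount, and report measured and usable seconds.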